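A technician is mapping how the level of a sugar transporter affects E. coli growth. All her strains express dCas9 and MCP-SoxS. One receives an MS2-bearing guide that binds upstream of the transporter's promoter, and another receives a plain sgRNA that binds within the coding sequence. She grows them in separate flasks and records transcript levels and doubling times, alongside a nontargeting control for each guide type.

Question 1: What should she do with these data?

She should compare each strain with its own control, then plot growth rate against relative transcript level, keeping both guides as built.

**Question 2: When would that be unsafe?**

Within one cell, a plain sgRNA can apparently deprive an MS2 guide of dCas9, suppressing activation. Both should then carry the MS2 scaffold, which still represses downstream. Her guides occupy different cells, so they cannot compete.

**Question 3: What should she check?**

Her transcript measurements should confirm each effect. If she ever combines the guides, she should test activation with and without a targetless sgRNA, because labs report mixed results.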